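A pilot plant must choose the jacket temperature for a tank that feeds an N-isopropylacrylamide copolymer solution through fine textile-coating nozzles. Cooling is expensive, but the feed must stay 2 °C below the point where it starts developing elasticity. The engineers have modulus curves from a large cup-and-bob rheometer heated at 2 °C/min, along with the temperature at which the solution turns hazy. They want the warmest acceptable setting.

The usual calculation takes the G′ upturn, deducts something for sample lag, and subtracts the margin. Its flaw is assuming that the thermometer responds instantly.

Let the heater follow T₀ + rt, where r is the heating rate. Once transients fade, anything with lag time τ follows T₀ + r(t − τ). Writing this for both sensor and liquid and subtracting gives:

Reading − liquid temperature ≈ r(τ_liquid − τ_sensor).

A sensor slower by 45 seconds therefore reads 1.5 °C low at 2 °C/min. Deducting more would enlarge the error and waste cooling. A faster sensor reverses the sign.

Either error vanishes as r approaches zero. Measure fresh feed at several rates between 0.2 and 2 °C/min, find the slow range with a constant onset, and choose the jacket setting that keeps the feed 2 °C below that value. Base the limit on this onset because pre-gel association can add elasticity before gelation or haze.

This lag model remains unverified as the cause, and laboratories report differing trends, so check it against a submerged thermocouple.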